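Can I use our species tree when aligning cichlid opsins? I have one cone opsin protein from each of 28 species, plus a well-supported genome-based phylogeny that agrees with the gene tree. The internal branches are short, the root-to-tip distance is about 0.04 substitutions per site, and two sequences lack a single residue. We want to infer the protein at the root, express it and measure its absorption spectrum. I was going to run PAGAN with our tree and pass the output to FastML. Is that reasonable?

Best answer: Yes, go ahead. A correct guide tree can worsen PAGAN's ancestors near the root, but that concern comes from simulated families with short internal branches, long terminal branches, frequent indels and roughly one substitution per site from root to tip. Your distance is 0.04, so there is very little doubt about which residues belong together, and other aligners should give much the same answer. Supply your tree to PAGAN, leave the alignment untrimmed, and reconstruct the opsin in FastML on that same tree.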